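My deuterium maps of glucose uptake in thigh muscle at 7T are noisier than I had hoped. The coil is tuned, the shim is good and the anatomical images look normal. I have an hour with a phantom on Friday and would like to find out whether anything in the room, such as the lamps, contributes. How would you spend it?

The usual first move is flicking the wall switch, but that misses interference from lighting supplies that stay energised in both positions. Make breaker-off your baseline. Before Friday, have facilities identify the lighting breaker, possibly in the technical room, and confirm that you can switch it without disabling safety systems. Then repeat noise-only scans with lights on, switched off and isolated, with the door closed and receiver settings fixed. If isolation consistently lowers the noise, use it every session. Support comes from just one installation, so let your own measurements decide.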